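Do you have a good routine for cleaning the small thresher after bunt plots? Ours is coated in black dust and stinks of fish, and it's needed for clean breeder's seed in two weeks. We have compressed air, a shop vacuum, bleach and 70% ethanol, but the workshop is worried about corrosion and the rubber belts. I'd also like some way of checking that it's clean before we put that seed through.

I'd vacuum, wash with detergent, then bleach only the parts you can rinse. Removal matters most, and 70% ethanol isn't reliable against bunt spores.

Work outdoors, downwind of seed stores, with the power isolated, goggles and a P3 respirator. The dust is combustible, so avoid sparks. Remove the belts, concave and screens, vacuum with a HEPA filter, blow out the crevices and vacuum again. Pick out lodged bunt balls, since each holds millions of spores.

Scrub with warm detergent solution and rinse. Keep grain-contact surfaces wet for ten minutes with 1% hypochlorite (one part 5% bleach to four of water), rinse well, blow dry and regrease. One brief, rinsed treatment does little harm to steel, but use only detergent on belts and aluminium, and keep bearings dry. Replace any cracked rubber that touches grain.

To check, run a kilogram of clean grain through. Shake 50 g of the first grain out in 100 ml of water with a drop of Tween 20, centrifuge the wash, and examine the pellet at 200 to 400 times for brown, round spores about 20 µm across. Use unthreshed grain from the same bag as your blank.

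Do this in the first week, leaving time to repeat. If spores persist, borrow a thresher or thresh by hand, and treat the breeder's seed before sowing either way.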